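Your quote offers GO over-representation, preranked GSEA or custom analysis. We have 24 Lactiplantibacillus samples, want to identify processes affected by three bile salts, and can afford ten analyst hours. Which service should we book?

Book preranked GSEA. It detects modest, coordinated shifts without a significance cutoff, which helps when bile salts differ in potency. Ten hours should suffice if counts already exist, so confirm that read processing and differential expression are covered.

- Ask for each salt versus its matched control, ranked by the DESeq2 Wald statistic, with any batch included in the model.
- Use KEGG and GO sets of roughly 10 to 300 genes.
- Request one heatmap of enrichment scores across salts, leading-edge genes and the scripts.

Send your strain's annotation with matching locus tags beforehand, using eggNOG-mapper if needed, because building gene sets can swallow the budget. Over-representation is a reasonable cheaper option for strong, clear gene lists, while custom analysis mainly pays off for dose or time interactions.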